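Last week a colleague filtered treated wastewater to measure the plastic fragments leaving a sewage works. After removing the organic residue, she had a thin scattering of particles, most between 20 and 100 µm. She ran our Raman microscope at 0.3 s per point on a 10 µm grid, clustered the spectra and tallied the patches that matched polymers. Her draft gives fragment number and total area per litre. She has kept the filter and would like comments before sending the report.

I would describe both figures as probable underestimates, with area the greater concern. At 0.3 s, the outer parts of a fragment often give too little signal to be recognised. Patches come out undersized or broken, and some fragments never register. The true number could be around double hers and the true area around triple, though she must not multiply by those rough values.

Since she still has the filter, I suggest letting the camera establish number and size, and reserving the laser for identification.

First, she should secure the filter flat and take darkfield pictures at a resolution that puts over 50 pixels within the smallest fragment of interest. After mild blurring, each pixel should be compared with its Gaussian-weighted neighbourhood mean minus a constant. A 49-pixel window is a reasonable start for large particles, with a second pass at 9 pixels for small ones.

Those outlines need validating on several pictures marked by hand. She should choose the windows, constants and size cutoff that give the lowest mean relative error across count, total area and summed Feret diameters. Missed and falsely detected particles need separate tallies, as they can conceal each other.

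Each particle then gets one library-matched spectrum of roughly 20 s at its centre, or well inside the material if it is bent or hollow. Extra positions on a handful will show whether one suffices. Mixed or barely visible particles may need slow mapping. Her new totals are the number of confirmed plastics and the sum of their photographed areas, multiplied by N/n if she samples n of N at random, and divided by the volume filtered.

Other groups have had varying results, so she should also test the original map. That means superimposing it on the pictures, merging broken patches, including the longer spectra of skipped particles and dividing mapped area by confirmed optical area.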